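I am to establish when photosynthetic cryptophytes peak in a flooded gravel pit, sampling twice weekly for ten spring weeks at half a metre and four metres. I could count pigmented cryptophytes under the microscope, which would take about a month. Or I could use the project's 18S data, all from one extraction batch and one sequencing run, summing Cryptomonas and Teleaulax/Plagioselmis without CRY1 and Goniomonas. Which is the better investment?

Batch effects are the standard objection to a sequenced time series, but these samples will all be processed together.

What bothers me more is that I'd be defining a population by a label without seeing what else wears it. Exclusion lists cover known impostors, while unknown ones get added to the total. I remember that pancreatic stellate cell isolates can contain many cells from the organ's outer covering, which display the expected markers and none of the usual warning ones.

My equivalent would be cryptophytes that lack chloroplasts yet are classified with photosynthetic genera. Their placement is only inferred, and I don't know their numbers in this pit. Where they flourish before the bloom, though, the filtered reads could offer me an early peak that I'd wrongly call algal. No fixed discount would help, because their share changes over time.

So I'll spend the month, since removing CRY1 and Goniomonas can't guarantee a photosynthetic series. From each bottle, one aliquot goes into Lugol's for settling counts and biovolume. Another gets Lugol, formaldehyde and thiosulfate, reaches a 0.8 µm filter within 24 hours, and is frozen for CryptoB CARD-FISH and chloroplast scoring. I'll date the peak at each depth from plastidic cells alone.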